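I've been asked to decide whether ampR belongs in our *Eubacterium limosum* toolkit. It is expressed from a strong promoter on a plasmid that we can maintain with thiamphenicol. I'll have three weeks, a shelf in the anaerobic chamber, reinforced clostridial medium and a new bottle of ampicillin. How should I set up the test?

I'm being asked for a verdict on a gene, but any test I run will measure it with one compound in one environment. If I try only the obvious pairing, any shortcoming of that pairing gets blamed on the gene. Here the obvious choice is ampicillin agar, on which ampR gives this species no advantage, and I'd strike off a usable marker. For unknown reasons, it does protect in broth, and on carbenicillin plates at about 15–25 µg/ml.

Both therefore go into the design before I reject anything. I'll get carbenicillin and titrate each drug at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with marked and control cells on opposite halves of each plate, then repeat in broth. Dense spots can exaggerate resistance, so I'll verify the window with fresh transformants and a no-DNA control. My report will give four verdicts, one for each drug in each medium.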